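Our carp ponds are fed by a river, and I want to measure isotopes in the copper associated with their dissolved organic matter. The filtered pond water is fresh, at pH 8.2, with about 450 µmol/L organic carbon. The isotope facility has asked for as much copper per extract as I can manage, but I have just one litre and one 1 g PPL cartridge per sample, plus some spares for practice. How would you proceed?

Most people would load the water unchanged to keep copper on its ligands. Unfortunately, those ligands are largely ionised at pH 8.2, and they carry the copper straight out of the cartridge. At pH 2, you keep about half as much copper per unit carbon but collect about four times the carbon, leaving you with double the copper.

Therefore, titrate each litre to pH 2 using trace-metal-grade HCl. Pass it slowly over sorbent pretreated with methanol and then 0.01 M HCl. Follow with two cartridge volumes of 0.01 M HCl, nitrogen drying, and elution in 5 mL or more of methanol. Evaporate a weighed portion and redissolve it in 1 M nitric acid to quantify copper.

Doubling is only an estimate borrowed from rivers, so use your spares for blanks and replicates at both pH values. Compare isotope ratios as well, since acid can redistribute copper and the extract may not represent the native complexes. Do not expect extra copper from brackish ponds with salinity near 17 or above.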